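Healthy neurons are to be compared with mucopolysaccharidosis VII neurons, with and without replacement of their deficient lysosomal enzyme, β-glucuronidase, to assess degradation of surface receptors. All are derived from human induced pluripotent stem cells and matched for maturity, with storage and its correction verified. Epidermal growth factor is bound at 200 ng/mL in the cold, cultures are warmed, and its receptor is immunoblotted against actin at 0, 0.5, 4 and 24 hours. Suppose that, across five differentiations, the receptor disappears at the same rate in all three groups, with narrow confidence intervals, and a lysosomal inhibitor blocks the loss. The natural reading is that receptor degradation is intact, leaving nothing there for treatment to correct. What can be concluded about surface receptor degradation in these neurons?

The blot registers receptor that still has its antibody epitope and runs at full length. The band disappears once the protein is cut enough to lose either property, which can be well before it has been fully digested.

Is that loss really lysosomal? Internalization alone would leave the receptor in the lysate, and the inhibitor result argues against shedding. Matched maturity and verified storage and correction rule out a comparison between effectively identical cultures. Narrow intervals across five differentiations make noise a poor explanation, although a brief delay could hide between 0.5 and 4 hours. I can accept that strongly stimulated EGF receptor reaches a proteolytic compartment and is cleaved similarly at the times sampled.

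What could be defective and still leave this blot unchanged? Fragments lacking the epitope could persist unseen. More pointedly, β-glucuronidase is not a protease. It removes glucuronic acid during the breakdown of heparan, chondroitin and dermatan sulfates. Cutting the EGF receptor does not require that reaction, so this assay tests whether storage indirectly disrupts delivery or initial proteolysis. Surface receptors and co-receptors that carry those chains, such as syndecans and glypicans, need the enzyme for complete degradation. I would expect their sugar-bearing remnants to accumulate in untreated neurons and clear with replacement, even if their core proteins vanished from a blot on time. Some of the verified storage may be exactly that material.

The dose also limits the reach of the result, since 200 ng/mL drives one receptor hard towards lysosomes and says little about basal turnover of others.

I would conclude that ligand-induced, lysosome-dependent loss of full-length EGF receptor is preserved under these conditions and is not detectably changed by enzyme replacement. That does not establish that surface receptors are completely or generally degraded normally, or that treatment has nothing there to correct.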